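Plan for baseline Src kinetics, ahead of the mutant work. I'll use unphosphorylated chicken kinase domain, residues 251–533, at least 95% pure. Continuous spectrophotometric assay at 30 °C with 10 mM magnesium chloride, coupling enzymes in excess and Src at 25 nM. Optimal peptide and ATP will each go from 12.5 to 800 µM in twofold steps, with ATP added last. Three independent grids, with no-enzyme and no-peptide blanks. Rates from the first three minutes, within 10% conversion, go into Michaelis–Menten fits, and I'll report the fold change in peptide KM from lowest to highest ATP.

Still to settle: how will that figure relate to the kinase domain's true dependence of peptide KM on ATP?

Your readout is NADH loss driven by ADP, so it reports any ADP source, whether or not peptide is phosphorylated. ADP contaminating the ATP gives an early drop, and Src or a contaminant can hydrolyse ATP steadily. Both grow with ATP and could distort the low-peptide rates. However, excess coupling enzymes clear the initial ADP within seconds, and your blanks, matched at each ATP concentration, measure these backgrounds. Any remaining error would require peptide to alter a substantial background rate, whereas Src's ATPase activity is small beside turnover of an optimal peptide.

The more interesting risk is activation-loop autophosphorylation. If high ATP converted Src into a form with a different peptide KM, you could see apparent coupling even with independent sites. That would need a sizeable fraction to convert within three minutes. The reaction is intermolecular, though, and you have only 25 nM enzyme, with no ATP preincubation. Taking a rough efficiency of 1,000–10,000 per molar per second gives about 0.5–5% conversion, reduced further by competing peptide. That is unlikely to move KM much, and substantial activation would show as upward curvature in the rates at high ATP.

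Signal is smallest at 12.5 µM peptide, where 10% conversion gives only about 0.008 absorbance units over a centimetre. This mainly costs precision, and the higher concentrations carry much of the fit. ATP is regenerated, so its lowest concentration holds steady.

Your fold change should therefore be a fair estimate of the unphosphorylated domain's real change in peptide KM between 12.5 and 800 µM ATP, with no large systematic inflation or masking. If KM were independent of ATP, you would get a ratio near one. Report it for that ATP range, with its fitted uncertainty, as a kinetic quantity, since KM need not equal a dissociation constant. The plan is a sound baseline for the mutants.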